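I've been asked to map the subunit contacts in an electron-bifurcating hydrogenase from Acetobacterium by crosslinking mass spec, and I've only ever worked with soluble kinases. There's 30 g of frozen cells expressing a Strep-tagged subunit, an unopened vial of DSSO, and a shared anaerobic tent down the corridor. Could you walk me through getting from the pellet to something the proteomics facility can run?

I'd purify and crosslink in the tent, then work in air after quenching. The complex is soluble, so your main new concern is oxygen. Degas buffers and bring them and your plasticware in two days early.

- Resuspend 10 g of cells in 40 mL of 50 mM HEPES pH 7.5, 150 mM NaCl and 5 µM FMN, with DNase and avidin to block biotin. Avoid Tris, which consumes DSSO.
- Sonicate cold in the tent and spin in sealed tubes at 40,000 g for 30 minutes.
- Load onto 1 mL of Strep-Tactin, wash with five volumes, and elute with 2.5 mM desthiobiotin (50 mM biotin for XT).
- Confirm all subunits by gel and check hydrogen-dependent methyl viologen reduction, which can stay high with a subunit missing. Gel filter if the tagged subunit dominates.
- Warm the DSSO before opening and dissolve it to 50 mM in dry DMSO. Try 0.25, 0.5, 1 and 2 mM on protein at 0.5 to 1 mg/mL for 45 minutes at room temperature, then quench with 50 mM Tris.
- Choose the lowest dose giving clear higher bands without material stuck in the wells, and freeze three 100 µg reactions plus an untreated control.

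If a subunit keeps dropping off, one unproven possibility is that the tent's hydrogen loosens it by reducing the enzyme. Compare subunit ratios in small matched preps made in the tent and in air. Air will probably inactivate the enzyme, so report any contacts from that sample as air-exposed.

Ask the facility beforehand about digestion, crosslinked peptide enrichment and stepped HCD or MS3 acquisition, and send them every subunit's sequence, including the tag.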